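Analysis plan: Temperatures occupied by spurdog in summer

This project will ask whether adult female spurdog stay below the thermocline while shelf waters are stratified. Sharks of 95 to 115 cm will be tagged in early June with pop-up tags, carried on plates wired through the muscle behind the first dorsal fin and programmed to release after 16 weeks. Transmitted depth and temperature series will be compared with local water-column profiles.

Deployment. The attachment behind the fin will be used as proposed. That site becomes a problem on deployments running beyond about half a year, since the wires can work free of the muscle and most tags are then lost at around six to seven months. Year-long tracking of large females calls for forward plates, with the front wire through the cartilage at the base of the first dorsal spine. Our tags will release in under four months, comfortably within the period for which the rear site generally serves.

Processing. Each series will run from the shark's release to pop-up. Every depth reading taken during stratified conditions will be classed as above, within or below the thermocline, using the profile nearest in time and place.

Estimation. We will calculate each female's share of readings in each layer by month, separately for day and night, along with her median temperature. Individual sharks will be the unit of replication. We will report the mean shares with confidence intervals and interpret them as habitat use from June to September.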